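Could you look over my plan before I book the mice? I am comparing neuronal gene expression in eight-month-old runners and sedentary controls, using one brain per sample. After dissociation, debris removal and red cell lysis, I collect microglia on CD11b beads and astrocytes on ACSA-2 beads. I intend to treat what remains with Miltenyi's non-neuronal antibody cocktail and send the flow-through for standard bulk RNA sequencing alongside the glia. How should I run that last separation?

Start with a pilot, because your flow-through will hold every poorly labeled cell. The cocktail can deliver 90% purity or better, but it can also leave endothelium or oligodendrocytes. If their share differs between runners and controls, it will look like a neuronal response to exercise.

Work in ice-cold DPBS with calcium, magnesium and 0.5% BSA.

1. Spin the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C and resuspend in 80 µL.
2. Add 20 µL of biotin-antibody cocktail and leave for 5 minutes at 2–8°C.
3. Without washing, add 20 µL of anti-biotin MicroBeads and leave for 12 minutes at 2–8°C.
4. Make up to 500 µL and load a rinsed LS column in the magnet.
5. Pool the flow-through with two 1 mL washes.
6. Run RT-qPCR for neurons (Map2, Tubb3), endothelium (Pecam1, Cldn5), oligodendrocytes (Olig2), other glia (Aif1, Gfap) and pericytes (Kcnj8, Rgs5).

If endothelium remains, **add 10 µL of CD31 MicroBeads at step 3**. These do not target pericytes. If oligodendrocytes remain, try anti-O4 depletion before the cocktail.

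Laboratories get mixed results, and evidence for the CD31 addition is thin, so process a split suspension with and without it, pooling brains if needed. Ct(Cldn5) − Ct(Map2) should rise, with each cycle marking roughly a halving of relative endothelial signal. If contamination lingers, titrate the beads while tracking neuronal recovery.

Also count the cells and quantify their RNA before ordering libraries. You might recover a few tens of thousands of neurons or many times that. If you fall short of about 100 ng of RNA, use one low-input method, such as 3′-end sequencing with unique molecular identifiers, for all fractions you will compare, including the glia. You may still miss rare transcripts.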